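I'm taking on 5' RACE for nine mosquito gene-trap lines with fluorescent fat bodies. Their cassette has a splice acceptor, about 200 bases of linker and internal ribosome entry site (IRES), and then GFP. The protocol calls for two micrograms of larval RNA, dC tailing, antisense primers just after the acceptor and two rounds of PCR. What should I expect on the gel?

All my primers recognise one small region of a molecule that the cell edits before I see it. An assay that narrow is silent about any form without the region. I'm reminded of endotoxin tests on worm cultures, which miss mycoplasma because those bacteria lack the lipopolysaccharide being measured.

Does a glowing larva have to keep my primer sites? It only has to keep GFP and translate it. A mosquito trap can fluoresce well while splicing to a cryptic acceptor about 15 bases before the start codon, which removes linker and IRES. The evidence covers one construct, but if ours behaves that way I'll get empty lanes, or bands from minority transcripts. I would blame my RNA for the former and trust the design because of the latter.

I'll move the primers into GFP's coding sequence: 200–300 bases from the start codon for reverse transcription, 120–180 for the first PCR and 50–100 for the second. Cryptic products should be nearly 200 bases shorter than the design implies, so small bands get sequenced too. I'll place each junction where the read stops matching the cassette.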